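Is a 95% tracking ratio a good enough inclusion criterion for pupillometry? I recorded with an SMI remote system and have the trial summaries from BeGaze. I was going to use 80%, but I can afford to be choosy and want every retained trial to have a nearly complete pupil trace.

No cutoff guarantees that. SMI treats blink-labeled samples as tracked and apparently lets blinks last indefinitely, so long dropouts can go unpenalized. Even at 98%, one eye can lack over a third of its data.

Export raw samples for the eye you will analyze. Count those with a positive diameter and no blink label, then divide by sampling rate times trial duration. Screen on that coverage, and start by rejecting trials with any blink over 5,000 ms. The typical discrepancy is not established, so plot your coverage against the ratio.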